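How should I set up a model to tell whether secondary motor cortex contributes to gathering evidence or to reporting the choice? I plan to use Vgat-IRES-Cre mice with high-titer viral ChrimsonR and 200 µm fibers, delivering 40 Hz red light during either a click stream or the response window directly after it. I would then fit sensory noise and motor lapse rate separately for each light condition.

Change the train before collecting data for that fit. In your preparation, 10 Hz completely suppresses nearby neurons, whereas faster trains keep them inhibited beyond light offset. At 40 Hz, your click-stream condition could also disrupt responding, and the model would attribute those lapses to silencing during the clicks. Adding parameters won't tell you when the cortex was actually off.

Allow at least two months for expression, and use 2 ms pulses of 635 nm light at 2 mW at the cable tip. Run both conditions at 10 Hz, then fit your model.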